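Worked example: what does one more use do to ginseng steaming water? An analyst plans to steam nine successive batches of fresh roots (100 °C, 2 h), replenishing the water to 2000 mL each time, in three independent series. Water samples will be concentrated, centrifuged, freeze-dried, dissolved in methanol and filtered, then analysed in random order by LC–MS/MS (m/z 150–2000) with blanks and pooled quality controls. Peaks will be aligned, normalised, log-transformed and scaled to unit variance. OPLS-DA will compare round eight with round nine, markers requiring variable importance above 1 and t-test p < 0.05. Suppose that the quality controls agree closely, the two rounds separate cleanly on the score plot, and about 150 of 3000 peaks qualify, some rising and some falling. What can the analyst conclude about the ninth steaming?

First ask what identical rounds would give. Testing 3000 peaks at p < 0.05 yields roughly 150 false positives, some rising and some falling, which matches the count here. Variable importance adds little protection because it favours the same chance differences. With three samples per round and thousands of variables, OPLS-DA can cleanly separate even arbitrary labels. Close quality controls establish only that the measurements were stable. Credible markers would need a comparison paired by series, false-discovery correction and confirmation in new series.

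The analyst has therefore not shown that the ninth steaming changes the water. A real change remains possible, but these results are what chance alone would produce.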